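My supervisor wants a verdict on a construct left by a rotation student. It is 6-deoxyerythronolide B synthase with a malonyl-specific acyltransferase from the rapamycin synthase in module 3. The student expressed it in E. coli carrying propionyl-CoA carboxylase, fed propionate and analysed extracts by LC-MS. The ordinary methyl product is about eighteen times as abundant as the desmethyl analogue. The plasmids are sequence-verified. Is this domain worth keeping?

A product ratio from living cells reflects the available substrates as well as the enzyme's preference. These cells were fed to make methylmalonyl-CoA, while their malonyl-CoA was tightly regulated, used for fatty acids and depleted in stationary phase. My working model is desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S describing the whole module. A good domain could easily give the student's result, so today's verdict is undetermined.

My main job is to raise malonyl-CoA. Malonate alone will do little, so I will put the Rhizobium trifolii importer gene matC and ligase gene matB into a neutral chromosomal site behind lacUV5. I will avoid MadLM and MdcF, which can be toxic when induced. I will also leave bioH and biotin alone, since my carboxylase needs biotin.

Next I will grow the old and new hosts in rich defined medium to an OD600 of 0.6, cool them to 18 °C, and add 0.1 mM IPTG and 20 mM propionate, which the other modules still require. Half the flasks of each host will get 20 mM neutralized sodium malonate. I will harvest after six days. If growth suffers, I will titrate malonate with propionate fixed, watching titre too.

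For every host and feed, I will tabulate both titres and their molar ratio, noting any surrogate standard. I will be persuaded by more desmethyl product specifically where matBC and malonate are combined. A swing of over a hundredfold is possible and would reverse the major product. That expectation rests on little evidence, though, and the titre may stay low.

If the ratio stays put, I will check the malonyl-CoA pool by LC-MS, or through flaviolin absorbance at 340 and 520 nm in a parallel RppA culture. Only once I know it rose will I pursue misfolding or ketosynthase gatekeeping. The supplemented flasks will decide whether we keep the domain.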